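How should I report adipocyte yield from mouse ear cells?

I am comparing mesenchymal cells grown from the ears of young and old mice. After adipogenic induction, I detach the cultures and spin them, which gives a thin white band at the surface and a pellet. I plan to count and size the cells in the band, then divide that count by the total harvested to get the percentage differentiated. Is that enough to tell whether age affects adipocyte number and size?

That percentage would classify every adipocyte in the pellet as undifferentiated, and your diameters would describe only the buoyant cells. Even a very pure band may be incomplete.

Ear mesenchymal cultures can produce floating adipocytes, as can C3H10T1/2 and human marrow stromal cultures. Yet OP9 cells at day six can leave all stages in the pellet, up to about 40 µm. The difference remains unexplained, and there is little evidence on how many adipocytes stay below when a band forms, so check this at both ages.

Reserve some well-mixed suspension before centrifuging. Spin the remainder gently, then examine the band, the liquid and the pellet for lipid-rich cells with nuclei. Compare their numbers and diameters with the reserved sample, paying most attention above 30 µm. Identify mature cells by diameter and droplet morphology together, since small cells often stain for lipid as well.

Report yield and size from the unspun sample. If you also want purified cells, harvest and wash the band, and recover any pelleted adipocytes by gentle size separation.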